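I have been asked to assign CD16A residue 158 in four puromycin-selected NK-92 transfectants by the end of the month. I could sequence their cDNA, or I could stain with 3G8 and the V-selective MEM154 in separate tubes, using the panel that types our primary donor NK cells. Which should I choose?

Competition between the antibodies is no concern, since they never share a tube.

But I would be judging new cells by a standard set on bright ones, and anything below a test's detection limit looks absent. Tumour cell counters meet this when directly labelled cytokeratin antibodies find strongly expressing cells but miss most faint ones. My transfectants may be the faint ones, since such lines show a tenth to a hundredth of donor CD16 staining. I could end up labelling V lines F.

MEM154 can indeed be weak on 158V NK-92 cells that are plainly 3G8-positive, probably for lack of receptor, so good donor results would not make weak staining mean F. I will sequence the cDNA, covering residues 48 and 158, with parental cells and a tube lacking reverse transcriptase. I will use 3G8 only to establish surface expression.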